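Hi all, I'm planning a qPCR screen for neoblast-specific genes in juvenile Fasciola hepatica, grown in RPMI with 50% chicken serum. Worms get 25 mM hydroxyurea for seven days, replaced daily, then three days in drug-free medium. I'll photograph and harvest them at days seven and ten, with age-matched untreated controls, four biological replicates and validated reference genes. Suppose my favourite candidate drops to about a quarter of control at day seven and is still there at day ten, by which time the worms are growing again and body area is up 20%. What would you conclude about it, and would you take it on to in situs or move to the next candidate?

A fall to a quarter of control is two cycles, well beyond ordinary qPCR scatter with four replicates and validated references. It fits the loss of a cell population that supplies most of the transcript. The awkward part seems to be day ten, because if the worms are growing again, you might expect the neoblasts and their transcripts to be back.

But consider how little growth that is. A 20% gain in area is under 10% in length and width, which a soft worm could achieve through cell enlargement, a fuller gut or a change in shape. It requires little or no cell division. Your transcript, meanwhile, would have to rise fourfold to match the controls. If the neoblast pool really fell to a quarter, that means two complete doublings in three days, with every daughter remaining a neoblast and no lag after a week of replication stress. Any daughters that differentiate slow the refilling, and the controls have not stood still either. Renewed growth is therefore quite compatible with a pool that remains depleted, and the missing rebound is weak evidence against your candidate.

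It isn't evidence of specificity, though. Seven days is long enough to deplete short-lived neoblast progeny too, and their markers would recover later still. The treated worms will also probably be less developed than their age-matched controls, so a gut or tegument gene that rises with maturation could stay low at both harvests. General toxicity at 25 mM is another possibility, although renewed growth and stable reference genes argue against wholesale collapse. Another qPCR time point would separate these poorly, since all of them could eventually recover.

I would conclude that the transcript is hydroxyurea-sensitive and remains a plausible neoblast marker, and take it on to in situs in untreated worms, with a short EdU pulse just before fixation. If the signal sits in scattered parenchymal cells that include many EdU-positive ones, pursue it. If it lies mainly in differentiated tissue or a separate, unlabelled population, move to the next candidate.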